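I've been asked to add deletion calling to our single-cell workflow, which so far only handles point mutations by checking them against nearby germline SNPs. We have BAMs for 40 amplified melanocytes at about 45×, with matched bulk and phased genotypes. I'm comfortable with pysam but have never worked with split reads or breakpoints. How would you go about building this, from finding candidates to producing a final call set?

I'd let existing callers find candidates and write only the phasing filter in pysam. Look at SCAN2 first if these are PTA cells, since it already calls small somatic indels.

Use GATK HaplotypeCaller for deletions under 50 bp and Manta or DELLY for larger ones. Left-align small calls with bcftools norm, merge candidates across cells, and genotype each in every cell and the bulk.

Short deletions appear as D operations in the CIGAR, while longer ones produce soft clips, split alignments (the SA tag) and unusually distant mates. Rather than interpreting each separately, build reference and deletion sequences with about 300 bp of flank, realign nearby reads to both, and discard ties.

Then apply your linkage logic to read pairs covering a phased SNP. Start by requiring at least two independent deletion fragments, all on one haplotype, at most one intact read from that haplotype, and no bulk support at 20× or more. Amplification chimeras are the main trap, and usually coexist with intact reads from the same haplotype, but mismapping and mis-clipping can make a deletion read look intact, so allowing none loses many real deletions. Remove common population variants and long homopolymers, but keep calls shared between cells, which may be clonal.

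That tolerance admits more artifacts, so for each cell, fit candidates per phaseable position at each read count as a constant (real deletions) plus a decaying exponential (errors). Use the lowest support threshold giving under 10% estimated false calls.

Pilot on three cells. Use inherited heterozygous deletions, with the germline filters off, to compare allowing zero and one intact read, measure sensitivity by size and correct each cell's count. Finally, inspect about 50 calls in IGV, freeze the rules and run all 40.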